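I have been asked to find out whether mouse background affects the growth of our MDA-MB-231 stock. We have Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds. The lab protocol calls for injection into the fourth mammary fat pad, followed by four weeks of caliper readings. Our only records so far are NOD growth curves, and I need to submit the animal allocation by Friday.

I should randomize each strain between flank and fat pad, matching age, cell preparation and dose. Strains that look alike in the fat pad can differ under the skin, so our protocol could miss the effect. Flanks alone would also be risky, since a host stromal gene can show its effect only in the fat pad. The evidence comes from one line, so I will check our stock by testing the strain-by-site interaction on log volume. I will report strain ratios with confidence intervals for each site, limiting any null to that site, dose and time.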